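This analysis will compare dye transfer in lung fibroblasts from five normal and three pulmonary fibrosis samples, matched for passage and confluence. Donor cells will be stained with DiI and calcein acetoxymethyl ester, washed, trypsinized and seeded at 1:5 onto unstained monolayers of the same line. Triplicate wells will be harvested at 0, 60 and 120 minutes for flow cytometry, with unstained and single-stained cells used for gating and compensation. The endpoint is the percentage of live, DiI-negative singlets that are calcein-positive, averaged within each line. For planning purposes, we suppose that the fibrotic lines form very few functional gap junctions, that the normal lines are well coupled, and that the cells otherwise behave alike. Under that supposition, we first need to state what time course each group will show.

The normal lines will start near zero and show a clear rise in calcein-positive recipients at 60 minutes, increasing further or beginning to plateau by 120 minutes. The fibrotic lines will also start near zero but will stay close to baseline, with at most a small late rise.

This separation arises because donors must settle and form junctions before passing dye. Once cleaved by intracellular esterases, calcein crosses gap junctions but not intact membranes, while DiI remains with the donors. Leakage through the medium would mimic coupling only if recipients could accumulate the escaped dye. However, washing removes the permeant ester, and any free calcein released is highly charged and diluted into a volume roughly a thousand times that of the donors or more. Uptake over two hours will therefore be too slight to make the fibrotic lines appear coupled.

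We will plot each line's mean against time and compare the five normal with the three fibrotic lines, reading the flatter fibrotic curves as reduced gap junctional communication.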